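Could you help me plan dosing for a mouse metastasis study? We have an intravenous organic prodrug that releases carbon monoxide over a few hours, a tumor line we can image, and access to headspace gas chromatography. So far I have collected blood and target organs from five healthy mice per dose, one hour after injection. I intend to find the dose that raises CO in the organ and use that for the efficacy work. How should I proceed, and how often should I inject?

Choose the dose and schedule by tumor response against the CO-depleted product, together with tolerability. Do not require organ CO to rise. Chromatography measures total CO, including an endogenous background of roughly 8–9 pmol/mg that varies between mice by 1–2. An effective dose can add too little, too briefly, to stand out, so your rule could reject it or drive dosing too high.

1. Check tolerability and carboxyhemoglobin in healthy mice. Carboxyhemoglobin predicts efficacy poorly and can stay below 3% at a working dose.
2. Run a two- to four-week pilot in your tumor model, starting with about six mice per group. Give every dose its own matched CO-depleted control, which separates the effect of CO from that of the remaining molecule. For similar slow donors, 5 mg/kg is a starting point, though evidence is thin and lower doses may work.
3. Compare schedules concurrently at equal weekly totals, such as 5 mg/kg three times weekly and 15 mg/kg once.
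4. Image weekly. Fit log(signal) = a + b×day + c×treatment + d×day×treatment using generalized estimating equations, clustered by mouse. A negative d means slower growth than in the control.
5. Decide beforehand how much slowing matters. Advance the lowest tolerated dose that achieves it with the whole 95% confidence interval for d below zero.
6. Check the result with histology and a downstream marker, such as nuclear SP1 in metastases. That marker is supporting evidence only and is not validated for dose selection or healthy tissue.

Report organ CO descriptively. Before interpreting a null result, estimate the mice needed per group as 16×(SD/difference)². Detecting 1 pmol/mg with an SD of 1.5 takes about 36, so flat readings from five would not show failed delivery. Other models, donors or sampling times may give a rise, but select on it only after showing that it tracks response.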